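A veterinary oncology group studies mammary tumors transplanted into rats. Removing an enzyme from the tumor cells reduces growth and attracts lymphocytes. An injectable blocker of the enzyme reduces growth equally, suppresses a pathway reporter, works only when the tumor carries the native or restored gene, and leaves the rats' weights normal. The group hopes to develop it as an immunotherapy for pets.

**Which experiment matters most?** Test blocker and deletion against controls in normal rats and rats lacking T and B cells, counting tumor leukocytes per milligram near day five.

**Why are the existing checks insufficient?** The blocker reaches immune cells too. It could pass them all yet reduce infiltration and work without lymphocytes, as acriflavine can in mice, unlike Ago2 deletion.

**What would justify proceeding?** Both interventions must shift infiltration the same way and share their dependence on adaptive immunity. Mouse evidence is sparse and conflicting, so verify this directly in rats.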